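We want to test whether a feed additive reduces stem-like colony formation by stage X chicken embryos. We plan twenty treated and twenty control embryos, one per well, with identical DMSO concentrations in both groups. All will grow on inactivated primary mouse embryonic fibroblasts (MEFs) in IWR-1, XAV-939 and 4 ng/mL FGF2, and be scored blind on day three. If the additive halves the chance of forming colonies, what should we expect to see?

Best answer: Solvent toxicity is the standard objection, but matching the DMSO keeps it from masquerading as an additive effect. What I would question is a background ingredient that is alive and was established for a different kind of animal. Giving it to both groups makes the comparison fair, but doesn't make it a suitable support. If it leaves the controls near zero, there is little room to detect harm.

Your MEFs are likely to do just that. In this medium, expect colonies from about two of the twenty control embryos. Halving that leaves one, a difference indistinguishable from chance, and you might call a harmful additive inactive.

You can raise the baseline by changing the type of mouse feeder. With inactivated STO fibroblasts and both inhibitors, most or nearly all chicken embryos give colonies, so a halving would cost you something like eight to ten cultures. Why STO is better remains unknown, and the evidence is from one laboratory, so establish your control rate on spare embryos before fixing group sizes.

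Prepare one batch for both groups, using 10 µg/mL mitomycin C for two hours, and plate it on gelatin the previous day. Keep IWR-1, XAV-939 and 4 ng/mL FGF2. Retain your early endpoint too, because even untreated cultures last only several passages.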